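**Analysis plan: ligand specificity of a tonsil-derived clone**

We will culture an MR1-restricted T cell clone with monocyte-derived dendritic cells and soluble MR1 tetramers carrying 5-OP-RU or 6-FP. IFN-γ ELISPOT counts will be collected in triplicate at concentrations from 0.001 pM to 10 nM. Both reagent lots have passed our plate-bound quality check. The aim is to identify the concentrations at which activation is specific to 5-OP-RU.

With dendritic cells present, high concentrations of MR1/6-FP can activate a clone even though the plate-bound reagent is silent. Assuming a flat control would therefore exaggerate specificity. Since evidence is limited to one clone, we will determine whether ours behaves similarly.

At every dose, we will compare 6-FP cocultures against cocultures without tetramer, which will serve as background. We will display the control curve separately and report where any upturn begins. We will claim clean specificity only at concentrations where 5-OP-RU stimulates and matched 6-FP stays at background.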